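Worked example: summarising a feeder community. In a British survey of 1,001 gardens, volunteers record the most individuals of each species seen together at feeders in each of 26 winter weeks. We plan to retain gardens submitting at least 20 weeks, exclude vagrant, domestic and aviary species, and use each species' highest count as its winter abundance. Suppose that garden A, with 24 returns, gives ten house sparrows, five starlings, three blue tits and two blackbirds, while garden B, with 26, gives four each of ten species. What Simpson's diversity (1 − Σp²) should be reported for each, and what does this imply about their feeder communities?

Let's follow the birds. A blue tit grabs a seed and leaves, so three seen together may represent many visitors, whereas sparrows feed in flocks and are counted more completely. Our proportions therefore describe peak attendance. Could that reverse the comparison? With four species, A cannot exceed 0.75 however we correct its counts. For B to fall that low, one species would need to be roughly eight times as numerous as each of the others, and A would also need almost perfect evenness. That combination is unlikely.

We might also worry that B had two more weeks in which to catch a large flock. If weeks are comparable, a species' peak has only about a 2 in 26 chance of falling in A's missing weeks. Even adding one bird of a fifth species would lift A only to about 0.68.

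For A, we have 20 birds, giving 1 − (0.25 + 0.0625 + 0.0225 + 0.01) = 0.655. For B, we get 1 − 10 × 0.01 = 0.90. Measured by peak counts, B has the richer and more even feeder community, while A is dominated by sparrows and starlings.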